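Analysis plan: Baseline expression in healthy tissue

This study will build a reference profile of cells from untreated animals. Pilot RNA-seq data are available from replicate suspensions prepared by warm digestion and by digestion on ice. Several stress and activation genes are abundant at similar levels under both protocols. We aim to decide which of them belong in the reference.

Cells can keep transcribing on ice, inducing heat shock and cold-specific genes, so equal abundance leaves origin undetermined. Because supporting evidence is narrow, we will test both protocols in replicate.

Digestions will contain 10 mM 4-thiouridine for 30 light-protected minutes. Controls will be unlabeled suspensions and intact animals labeled for the same period, then homogenized. We will sequence iodoacetamide-treated RNA and calculate T-to-C conversions per reference T sequenced. Genes at least five standard deviations above the across-gene mean, but low in both controls, will be annotated as induced by preparation.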